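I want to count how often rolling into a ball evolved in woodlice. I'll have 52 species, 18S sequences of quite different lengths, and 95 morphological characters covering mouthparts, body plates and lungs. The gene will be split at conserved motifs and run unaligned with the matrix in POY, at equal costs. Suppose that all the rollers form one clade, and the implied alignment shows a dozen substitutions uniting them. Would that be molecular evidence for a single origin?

Consider where those substitutions would come from. They would be outputs of the same fitting process that produced the clade. When observations are arranged to make a conclusion economical, pointing to the arrangement afterwards gives no independent test of it.

Rolling affects the shape of body plates, so unrelated rollers may resemble each other in your matrix. POY can then slide nucleotides into columns that make this grouping cheap, even at equal costs. Some of your dozen substitutions could exist only under that alignment, while signal for separate origins is dispersed. You would risk counting too few origins and crediting the gene for it.

To find out, establish nucleotide homology without reference to the tree. Align 18S to secondary-structure templates, confirm stems through compensatory changes, and fix the confident regions with the prealigned option, treating gaps as a fifth state. Optimize only the ambiguous regions, as separate fragments. Keep insertions from different helices apart, and leave out the bases of novel helices without counterparts.

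Now look for the roller clade using the fixed sites alone, and then all molecular data without morphology. If both support it, you have molecular evidence consistent with one origin. If it appears only once morphology is added, report that it depends on morphology.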